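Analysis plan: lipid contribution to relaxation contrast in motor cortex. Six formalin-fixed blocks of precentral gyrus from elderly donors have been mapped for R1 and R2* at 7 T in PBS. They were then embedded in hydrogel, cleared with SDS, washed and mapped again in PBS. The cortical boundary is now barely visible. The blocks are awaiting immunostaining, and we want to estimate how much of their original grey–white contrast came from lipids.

Staining will wait for a third scan. Clearing can swell tissue to about three times its volume, and PBS does not fully reverse this. The remaining material is diluted, so assigning the entire loss to lipids would probably overstate their share.

We will equilibrate each block in 47.5% 2,2′-thiodiethanol (TDE) until its volume and rates stabilize, confirm that grey and white matter volumes are near baseline, and rescan beside a vial of the medium. Some contrast may return.

For each rate, we will calculate C = R(white) − R(grey) and the fraction lost, 1 − C(after)/C(baseline). The buffer-matched PBS result and the volume-matched TDE result will be reported together.

Neither is a pure lipid fraction. TDE alters relaxation and adds proton signal, so we will inspect the vial and echo decays. Adjacent tissue will be checked for residual lipid and for iron loss, which particularly affects R2*. Evidence for recovery is thin and does not separate shrinkage from solvent effects, so we will measure its size for each rate.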